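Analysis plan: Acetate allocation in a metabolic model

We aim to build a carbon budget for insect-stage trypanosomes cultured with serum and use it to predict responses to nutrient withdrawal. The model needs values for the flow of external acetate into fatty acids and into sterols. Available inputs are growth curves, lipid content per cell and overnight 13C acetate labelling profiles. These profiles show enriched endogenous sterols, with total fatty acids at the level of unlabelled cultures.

We will not set the fatty acid flow to zero, because that error would carry into every prediction. This pool is several times larger than the sterol pool and is partly scavenged, so a similar acetate input could be invisible against natural 13C.

We will predict excess enrichment as independently estimated tracer carbon incorporation divided by pool carbon. Wherever this approaches control scatter, the model input will come from 16 hours of labelling with [1-14C]acetate, whose background is negligible. Glucose, threonine and leucine will match the existing cultures.

Extracted lipids will be transesterified and separated by thin-layer chromatography. For both classes, incorporation will equal band dpm divided by medium dpm per nmol of total acetate, expressed per hour per 10^8 cells. These values will constrain retained acetate label only, since they exclude other precursors and carbon losses.

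The flat 13C result will supply just a ceiling, calculated as the detection limit multiplied by pool carbon. If radiolabel incorporation exceeds it in matching units, dilution cannot be the whole explanation, and we will investigate before fitting. Withdrawal predictions will need fresh measurements, because the split changes with metabolism.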